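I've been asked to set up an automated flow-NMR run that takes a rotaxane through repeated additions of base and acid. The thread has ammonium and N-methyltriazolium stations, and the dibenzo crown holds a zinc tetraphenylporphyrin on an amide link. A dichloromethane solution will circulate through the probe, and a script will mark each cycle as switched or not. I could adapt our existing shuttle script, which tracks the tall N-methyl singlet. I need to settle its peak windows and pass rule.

A quick copy of the old script would mark every good cycle as a failure. It searches upfield for the methyl after base, whereas this porphyrin crown sends that peak downfield by roughly half a ppm. If I let the script control dosing, it might keep adding base to a sample that had already switched. Pumping the solution through a probe changes nothing about the direction, which belongs to the molecule.

The important edit is therefore to take the methyl out of the pass rule. I'll use three signals that keep their usual responses with the porphyrin attached, because they depend mainly on charge and on hydrogen bonding to the ring. They give me an inferred ring position, still awaiting comparison with another kind of measurement.

1. I'll run one cycle by hand in a tube, recording before base, after base and after acid, so that I have assignments for both states.

2. I'll set the after-base window for the triazolium C–H about 1.5 ppm above its starting shift, and the window for its adjacent CH₂ about 0.7 ppm above. The window for the CH₂ groups next to the ammonium goes about 1.2 ppm below. I'll fine-tune these from the tube spectra.

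3. I'll make sure that those peaks can be followed in the flow cell, especially any near the solvent line. If they are weak or broad, I'll pause the pump and collect more scans.

4. I'll have the script require all three changes after base and an approximate return after acid. Anything else will be flagged as unconfirmed for me to inspect.

5. I'll still log the methyl, with its window moved downfield. Its column will be called "methyl shift", with no mention of unfolding, since the movement doesn't tell me its cause.

A cycle passes when the three station signals go out and come back, and that is the rule I'll code.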